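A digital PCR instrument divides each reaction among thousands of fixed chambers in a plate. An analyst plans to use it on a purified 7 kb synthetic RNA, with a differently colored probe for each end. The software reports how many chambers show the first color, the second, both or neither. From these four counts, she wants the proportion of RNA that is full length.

A two-color chamber may hold either one intact molecule or unrelated fragments, so simply counting such chambers misleads.

Let a, b and c be the mean numbers of 5′-only, 3′-only and linked molecules per chamber. Independent Poisson loading gives the negative fractions q5 = exp[−(a + c)], q3 = exp[−(b + c)] and, for both colors, q0 = exp[−(a + b + c)]. Hence c = ln[q0/(q5 × q3)], and the intact share of molecules carrying the 3′ region is c/(−ln q3).

This derivation assumes that connected ends arrive together and are both detected. Making hexamer or oligo(dT) cDNA beforehand can violate that assumption, so reverse transcribe inside the chambers. In droplets, this one-step approach can nearly reproduce electrophoresis at about 9 kb. For overlapping cellular transcripts, bulk SuperScript IV copying from one gene-specific 3′ primer instead maintains the connection over almost 3 kb.

In either workflow, missed regions make intact molecules count as fragments. Laboratories differ for unknown reasons, so validate your plate using RNA of independently measured integrity.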